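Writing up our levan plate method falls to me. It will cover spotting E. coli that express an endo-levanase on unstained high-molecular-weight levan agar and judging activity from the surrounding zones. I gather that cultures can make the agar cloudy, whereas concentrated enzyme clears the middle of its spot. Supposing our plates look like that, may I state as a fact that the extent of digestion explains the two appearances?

No, I can only call it probable. For BT1760 on roughly 5 MDa levan, I can say outright that the cloudy halo contains oligosaccharides and that clouding occurs without cells. Neither proves the mechanism, and culture and enzyme spots may differ in more than dose.

The practical advice stands anyway, since counting only clearing can lose active clones. I'll write: "Partial digestion probably clouds the agar, with further digestion clearing it. Retain clones showing either appearance, and confirm by thin-layer chromatography that their agar plugs contain oligosaccharides absent from distant and empty-vector plugs."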